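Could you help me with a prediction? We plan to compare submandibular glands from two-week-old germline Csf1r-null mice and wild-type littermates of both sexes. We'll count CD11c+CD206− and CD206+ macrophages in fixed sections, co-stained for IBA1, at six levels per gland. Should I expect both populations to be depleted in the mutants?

The usual worry is that digestion leaves macrophages behind, but you are counting them in place.

You are predicting one fate for two populations because they share a receptor. That can fail when a requirement for making cells is used to predict how established cells withstand a short interruption. In adult glands, brief anti-CSF1R treatment markedly depletes CD11c+ macrophages, while CD206+ results range between labs from relative sparing to heavy loss. With antibody, you would have to check each subset in a pilot.

For that problem to arise, though, the cells must first have developed with a working receptor. Your mutants lack it from conception, so you are testing development itself, and both subsets need CSF1R to develop. Expect both to be scarce or absent, and run the littermate comparison as planned.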